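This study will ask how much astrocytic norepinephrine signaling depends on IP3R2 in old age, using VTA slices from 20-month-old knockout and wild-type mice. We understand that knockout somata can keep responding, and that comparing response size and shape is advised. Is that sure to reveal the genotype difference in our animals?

Success at this age is not assured. In young adult slices, most knockout somata can produce a steady elevation about a third as tall as wild-type oscillations, so size and shape reveal what counts miss. Old tissue requires checking.

We will first verify wild-type activation, on which laboratories differ. Failing that, we will test hippocampal slices as a positive control and withhold conclusions about silent knockouts. Otherwise, our outcomes will be responders' peak ΔF/F0, first-minute area and waveform, all referenced to pre-drug fluorescence, with no genotype ratio assumed.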